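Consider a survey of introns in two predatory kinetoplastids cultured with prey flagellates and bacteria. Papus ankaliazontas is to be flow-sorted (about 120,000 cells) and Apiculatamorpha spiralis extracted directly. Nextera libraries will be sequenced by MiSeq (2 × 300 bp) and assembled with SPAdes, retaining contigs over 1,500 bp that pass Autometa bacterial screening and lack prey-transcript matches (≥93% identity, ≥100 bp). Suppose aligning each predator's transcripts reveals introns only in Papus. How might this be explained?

An intron is detected when a transcript aligns to genomic sequence on both sides of a gap. If the locus is missing from the assembly, the search returns nothing, just as it does for an intron-free gene.

Could enough be missing to matter here? Sorting enriches Papus before sequencing, whereas Apiculatamorpha shares its reads with prey and bacteria, which may supply most of the DNA. A MiSeq run yields roughly 15 gigabases at best, so a predator contributing a few per cent would get thin, uneven coverage of a genome tens of megabases long. Many of its contigs would fall below 1,500 bp, and the screens could discard more. These losses fall mainly on the species that appears to lack introns. Moreover, known kinetoplastids have very few cis-spliced introns, so missing a handful of loci could erase the whole signal.

The useful check is to compare the fraction of each predator's transcripts covered end to end by its contigs, then examine the Apiculatamorpha orthologues of the intron-bearing Papus genes in unfiltered reads or by genomic PCR. Continuous genomic sequence across the corresponding positions would demonstrate that those introns are absent.

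Papus has introns, provided the gaps have credible splice boundaries, but their apparent absence in Apiculatamorpha may simply reflect poorer genome recovery. Its status remains undetermined, and the result does not yet support evolutionary intron loss.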